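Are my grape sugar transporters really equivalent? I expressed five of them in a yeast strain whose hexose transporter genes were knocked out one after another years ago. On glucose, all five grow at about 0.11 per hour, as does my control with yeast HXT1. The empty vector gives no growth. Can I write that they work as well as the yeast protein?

That sentence could credit weak transporters with native performance. Serial knockouts can leave background damage that holds every transformant, including your control, to one slow rate.

Grow the wild-type ancestor in the same medium, fit exponential slopes of ln(OD) against time, and divide the HXT1 strain's slope by the ancestor's. One transporter on a plasmid may not restore everything, but a large shortfall makes the host suspect. In that case, recreate the necessary deletions with Cas9 in healthy yeast, confirm better rescue, and retest all five before claiming equivalence.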